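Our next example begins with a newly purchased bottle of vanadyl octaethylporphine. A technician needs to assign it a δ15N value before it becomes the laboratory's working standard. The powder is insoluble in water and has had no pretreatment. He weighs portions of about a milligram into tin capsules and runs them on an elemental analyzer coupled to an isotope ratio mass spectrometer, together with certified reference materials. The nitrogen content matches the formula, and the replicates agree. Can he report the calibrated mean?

He can. You may remember that this very compound has a reputation for giving up only a little of its nitrogen, so let us recall where that happens. It happens in wet digestion, when a dried film is oxidized to nitrate with weakly basic persulfate. Too little hydroxide is the suspected reason, because a reagent containing half-molar sodium hydroxide gives almost full conversion even without ultraviolet light. If he were making nitrate that way, we would ask about his recipe before believing any assumed yield.

Now look at where his powder went. It went into tin capsules and then into a furnace. The instrument burns the sample and delivers its nitrogen as nitrogen gas. There is no digestion solution whose base could run short, and solubility in water has no bearing on the result.

So he does the ordinary things. He corrects for any capsule blank, normalizes to the certified materials, and reports the mean with its uncertainty. The nitrogen content already supports complete combustion, and he can write the value on the bottle.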